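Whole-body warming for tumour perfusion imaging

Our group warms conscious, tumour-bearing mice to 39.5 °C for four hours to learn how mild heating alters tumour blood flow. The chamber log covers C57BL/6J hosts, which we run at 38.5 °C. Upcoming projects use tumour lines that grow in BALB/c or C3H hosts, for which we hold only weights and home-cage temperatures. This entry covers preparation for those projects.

Mouse strains can require air temperatures some 5 °C apart to reach an identical body temperature. Our usual setting would drive C58/J above 40 °C, as that strain needs only 33.5 °C. This figure has a narrow evidence base, so measure each host directly.

1. Fit two or three mice with transponders at least three days early, to allow recovery.
2. **Begin every new host near 33.5 °C.** Starting too cool only costs time, whereas starting too warm endangers animals.
3. Do not adjust for home-cage temperature, because it misleads. C58/J rests cooler than C57BL/6J.
4. Scan five minutes apart until stable, then no more than twenty apart, to catch overshoot.
5. Advance 0.5–1 °C only when readings stop rising below target, since bodies lag behind the air.
6. Let the hottest mouse govern, because averages hide it. Reduce heat near 40 °C, and remove and cool at 40.5 °C or on distress, as agreed with the veterinarian.
7. Log the setting that keeps every animal at 39–40 °C throughout, so that perfusion is compared at matched body temperatures.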